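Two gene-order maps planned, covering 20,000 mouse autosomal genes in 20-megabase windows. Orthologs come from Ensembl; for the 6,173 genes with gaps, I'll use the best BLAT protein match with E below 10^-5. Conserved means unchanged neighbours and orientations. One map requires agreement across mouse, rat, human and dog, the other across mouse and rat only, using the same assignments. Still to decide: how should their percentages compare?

I'll start with what a gene must do to count. On the four-species map, it needs the same neighbours and orientations in mouse, rat, human and dog. Any gene passing that test has already passed in mouse and rat. With the same assignments, neighbour definitions and mouse genes as the denominator, the four-species set is therefore a subset of the rodent set.

Could the BLAT cut-off upset this? It applies to about 31% of the genes, so I take it seriously. However, real mammalian protein orthologs usually match far more strongly than 10^-5, and moving the threshold modestly should affect only a small fringe. A best hit can also be a paralog, particularly in expanded families, which would usually break apparent conservation locally. That could shift the absolute percentages, but no amount of misassignment can reverse their order, because both maps inherit the same calls.

Then I wonder whether the gap will be visible. Mouse and rat are close relatives, while human and dog add much more evolutionary time for insertions, losses and inversions, plus two more annotations in which a neighbour can be missing. I'd expect those to remove an appreciable number of genes.

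So the mouse-rat map should show the higher conserved percentage overall, and an equal or higher percentage in every matching window. The exact gap has to come from the data. If any window scores higher on the four-species map, I'd look for a coding error or a changed denominator.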